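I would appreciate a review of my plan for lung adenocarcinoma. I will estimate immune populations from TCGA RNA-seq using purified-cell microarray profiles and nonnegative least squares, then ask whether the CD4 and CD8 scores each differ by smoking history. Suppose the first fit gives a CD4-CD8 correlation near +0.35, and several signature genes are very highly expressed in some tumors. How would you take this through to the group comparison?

Stripping out those highly expressed genes on sight would change your scores without good reason and might remove real differences between the subsets. That extra pruning is meant for fits in which CD4 and CD8 estimates correlate at -0.3 or below, as happens in thyroid carcinoma and uterine carcinosarcoma with this combination of platforms. Your supposed first fit is positive, so there is no anticorrelation to remove. I would proceed as follows.

1. Analyze lung adenocarcinoma on its own, and batch-correct its profiles jointly with the references to reduce differences between platforms.

2. Correlate the references with one another. Wherever cell types reach 0.9 or higher, retain only one, since the fit has little basis for separating them.

3. Do the routine trimming. Mark the highest-expressed 1% of signature genes in each reference, and leave every marked gene out of the fit. This limits the pull of large values on squared error.

4. Estimate the nonnegative weights for every tumor, and record Pearson's r between the CD4 and CD8 weights. A value of +0.35 is comfortably above -0.3, so the gene set stays as it is.

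5. Compare CD4 scores between smoking groups, then do the same for CD8. Show the distributions and give effect sizes with confidence intervals. The two coefficients are not on a shared scale, so their sum is not total T cells and their quotient is not a cell ratio.

6. Check any claim that rests on telling the subsets apart, such as smoking being associated with CD8 alone, against staining for each. An acceptable correlation does not guarantee accurate estimates. Glioblastoma, for example, passes this check even though both estimates follow simulated amounts poorly.

In your methods, state the initial correlation and that only standard reference trimming was applied. Keep the first fit and take it into the smoking comparison.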